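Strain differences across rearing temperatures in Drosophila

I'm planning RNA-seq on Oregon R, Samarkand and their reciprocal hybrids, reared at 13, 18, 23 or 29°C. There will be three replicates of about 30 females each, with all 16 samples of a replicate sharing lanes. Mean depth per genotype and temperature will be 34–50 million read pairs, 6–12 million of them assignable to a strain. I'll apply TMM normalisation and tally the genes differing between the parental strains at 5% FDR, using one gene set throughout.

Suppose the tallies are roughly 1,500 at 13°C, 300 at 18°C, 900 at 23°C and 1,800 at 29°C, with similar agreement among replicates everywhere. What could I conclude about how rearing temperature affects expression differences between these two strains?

A tally of significant genes reflects power as well as biology, so it is worth asking whether depth could produce this pattern. The parental comparison uses all mapped reads, so the relevant range is 34–50 million, about 1.5-fold. That changes counting error by roughly 20% at most, and matters less for well-expressed genes, where biological variation dominates. It could move some borderline genes across the threshold, but is far too small to explain 300 versus 1,800. Replicate number, replicate agreement, lanes and the gene set are also comparable across temperatures.

You could therefore conclude that expression differences between Oregon R and Samarkand females depend strongly on rearing temperature, a genotype-by-environment interaction. The strains are most alike at 18°C, differ more at 23°C and diverge most at the extremes, with five times as many differing genes at 13°C and six times as many at 29°C. This is consistent with genetic differences being buffered near 18°C and exposed by cold or heat.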